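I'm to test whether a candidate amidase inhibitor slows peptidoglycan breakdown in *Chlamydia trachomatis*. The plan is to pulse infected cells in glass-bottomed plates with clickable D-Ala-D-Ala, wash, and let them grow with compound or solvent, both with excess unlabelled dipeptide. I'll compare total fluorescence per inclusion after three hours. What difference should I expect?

I'd be judging an outflow by how much is left. That works only if inflow has ended, since replacement otherwise covers the loss. I'm reminded of histone H3.3, whose abundance is taken to mean rapid exchange on DNA. At some fly chromatin boundaries it peaks where exchange is slower, possibly because it stays longer.

My inflow is probe retained through the wash, which *Chlamydia* goes on incorporating despite competitor. So the solvent control should stay roughly flat even while its wall turns over rapidly. With no decline to prevent, I might dismiss a useful compound, and any difference could reflect altered incorporation.

I need to stop relabelling in both arms. I'll verify that 125 µM MP265 prevents labelling, then chase in it with and without compound, fixing at 0, 5, 15, 30, 45 and 60 minutes. Controls should lose most label by 30 minutes, and an effective compound should delay that. In extra control wells I'll lift the block after an hour, and check over the next hour whether signal returns in probe-free medium.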